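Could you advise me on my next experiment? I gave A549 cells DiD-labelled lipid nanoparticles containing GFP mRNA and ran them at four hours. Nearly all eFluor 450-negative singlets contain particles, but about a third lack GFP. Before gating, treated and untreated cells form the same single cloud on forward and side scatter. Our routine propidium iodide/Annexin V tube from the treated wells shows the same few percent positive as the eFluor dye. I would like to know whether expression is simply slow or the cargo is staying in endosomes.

Run a time course with the gates you already have. Give a four-hour pulse, replace the medium and harvest matched wells at, for example, 4, 8 and 24 hours. Remove debris, doublets and eFluor-positive events, then record the GFP-positive percentage and intensity among DiD-positive cells, along with absolute counts.

Loaded cells without reporter can mislead when particles create a damaged population with low forward scatter that an amine-reactive dye partly misses. Your scatter is unchanged, however, and your death stains agree on treated cells. Your negative third can be read as living cells that have not expressed detectably, and no correction is needed.

If the negatives become scarce without cell loss, delay is the likely explanation. If they persist, compare their DiD signal with that of the expressing cells, since they may just have taken up less. Persistent negatives with comparable uptake justify a direct assay of endosomal escape, because GFP alone cannot separate escape from translation. Look over scatter and viability at the new harvests as you normally would.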